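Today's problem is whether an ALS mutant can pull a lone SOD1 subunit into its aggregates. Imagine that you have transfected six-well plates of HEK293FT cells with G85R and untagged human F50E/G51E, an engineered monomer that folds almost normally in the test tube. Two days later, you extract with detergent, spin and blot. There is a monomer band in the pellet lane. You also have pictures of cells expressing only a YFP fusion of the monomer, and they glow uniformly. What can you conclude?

Most of us would put the picture beside the blot and announce that the mutant dragged a soluble protein down. But that monomer goes down unaided. Overexpress it untagged in these cells for 48 hours, and you should expect insolubility on the scale of A4V, a severely aggregating mutant. The picture misled you because it asked whether a different construct forms inclusions. A protein can look perfectly smooth and still pellet.

So set up three more wells, containing monomer alone, wild type alone and A4V alone. Leave them untagged, and keep expression, harvest and extraction the same. For each, divide the pellet signal by the supernatant signal. That is your aggregation index, and appearance in the pellet is a usable readout only when the monomer's index starts near wild type's.

Otherwise, measure indices with and without G85R on both the first and second days. You may learn that the proteins affect each other, though not that they share aggregates. Remember, too, that none of this tells us what the monomer does at physiological levels.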